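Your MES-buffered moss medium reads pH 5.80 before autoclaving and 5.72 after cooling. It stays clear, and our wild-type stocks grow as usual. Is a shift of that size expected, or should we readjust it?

A drop of 0.08 units is expected, and you don't need to readjust it. Autoclaving commonly shifts the pH a little, and a difference this small is close to ordinary variation from calibration and sample temperature. At 5.72, the medium is still within the buffering range of MES and suits the moss well.

Keep setting it to 5.80 before autoclaving and use it as usual.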